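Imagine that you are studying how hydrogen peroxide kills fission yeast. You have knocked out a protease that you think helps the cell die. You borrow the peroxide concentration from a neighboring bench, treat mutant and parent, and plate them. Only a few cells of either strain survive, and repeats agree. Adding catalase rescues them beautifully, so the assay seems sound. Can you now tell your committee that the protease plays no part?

Not yet, because you don't know how far you overshot. Two doses can leave the same number of survivors while only one leaves room for rescue. In budding yeast dying in plain glucose, a tenfold excess can hide around three logs of protection. Perhaps overwhelming damage bypasses individual pathways, though that is unproven. And your catalase? It removes the peroxide, so it tells you nothing about such a bypass.

Here is what you do. Run a peroxide series on the parent, keeping growth stage, cell density, temperature and timing identical. Find the first dose where killing levels off, and be sure you haven't just run out of colonies to count. Now test both strains at that dose and at the borrowed one. Divide final counts by starting counts, divide mutant survival by parent survival, and take log10. Compare those two protection values, with confidence intervals.

Peroxide kills differently at different doses, but I can't promise masking in your organism. This comparison is how you find out before dismissing your protease.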